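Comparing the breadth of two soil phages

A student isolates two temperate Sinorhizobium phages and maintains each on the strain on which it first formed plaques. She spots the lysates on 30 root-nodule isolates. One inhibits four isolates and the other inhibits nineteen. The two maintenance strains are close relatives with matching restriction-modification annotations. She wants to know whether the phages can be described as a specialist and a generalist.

Grow both phages on each of two shared permissive hosts before classifying either. The producing strain can alter spot range severalfold, enough to take one phage from about a tenth of a panel to over two thirds. Her entire contrast could therefore come from the maintenance strains.

Start from purified plaques, equalise the four stocks' titres and spot them together in triplicate, distinguishing clear, turbid and absent zones. Compare pairs by Dice similarity, 2c/(a+b), where a and b are their positive counts and c is the overlap. Only differences between stocks from the same host can be assigned to phage genotype.

Matching annotations do not excuse this work, and neither would CsCl purification or unchanged genomes. All can miss host-dependent methylation, the suspected but unproven cause.

If a phage's two stocks differ, purify, retest and sequence them, then exchange hosts to see whether the range follows. Plate dilutions to confirm productive infection. Large shifts are documented only narrowly, in concentrated spots, and little change is expected where resistance reflects missing receptors.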